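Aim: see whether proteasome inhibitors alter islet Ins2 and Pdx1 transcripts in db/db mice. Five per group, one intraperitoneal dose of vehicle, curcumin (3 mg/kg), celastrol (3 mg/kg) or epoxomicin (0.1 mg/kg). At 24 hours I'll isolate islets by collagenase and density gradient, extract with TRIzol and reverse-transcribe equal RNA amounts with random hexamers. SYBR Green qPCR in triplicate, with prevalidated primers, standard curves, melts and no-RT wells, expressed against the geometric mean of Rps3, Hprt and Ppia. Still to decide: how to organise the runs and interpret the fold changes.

Run all 20 mice together for each gene, and read the normalised fold changes as differences in islet Ins2 and Pdx1 mRNA relative to vehicle at 24 hours.

Balance the four groups across isolation and extraction batches, and reverse-transcribe everything with one master mix. Use one 96-well plate per gene. The samples take 60 wells, a five-point standard curve in duplicate takes ten, single no-RT wells take 20, and water controls fit in the remainder. This keeps plate differences out of the treatment comparisons. Ins2 is extremely abundant, so dilute its cDNA further, equally for all mice, to fall within the curve.

Average the triplicates, convert them to quantities using the standard curves, and divide by each mouse's reference geometric mean. Analyse log2 values by one-way ANOVA with Dunnett's comparisons against vehicle, using five mice as the sample size. Report back-transformed fold changes with confidence intervals.

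Could a drug move one reference gene enough to fake a result? With three references, even a twofold shift in one moves the denominator by only the cube root of two, or about 1.26-fold. A spurious twofold change would need an eightfold shift in one gene, or a twofold shift in all three together. That is unlikely for genes serving translation, purine salvage and protein folding, and with equal RNA input it would be apparent in the raw Cq values you already collect. The normalisation is sound as planned.

A fold change of 0.5 therefore means half as much transcript as in vehicle islets, and 2 means twice as much. Changes of roughly 20 to 30% will be hard to resolve with five db/db mice per group, so a nonsignificant result with a wide interval is inconclusive. A clear change with an interval excluding 1 shows that the treatment altered that transcript's abundance.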